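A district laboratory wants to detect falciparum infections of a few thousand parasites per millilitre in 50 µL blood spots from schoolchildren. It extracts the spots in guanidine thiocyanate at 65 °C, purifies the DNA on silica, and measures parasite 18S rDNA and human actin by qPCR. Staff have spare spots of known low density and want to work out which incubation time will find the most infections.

Most people would first lengthen the incubation and keep whichever time gave the lowest actin Ct. To see why that fails, consider what each Ct measures.

With efficient amplification, Ct = K − log2(N × r), where N is the starting copy number, r is the fraction recovered and K is an assay constant. Matched spots share N and K, so subtraction gives:

r(new)/r(reference) = 2^(reference Ct − new Ct).

Each target has its own r. Actin can stand in for 18S only if both recoveries change together, and here they can move in opposite directions. Overnight lysis can improve human recovery while cutting parasite recovery thirtyfold or more. That adds about five cycles or more, enough to erase a weak positive.

Therefore, lyse for one hour and purify immediately. Test alternatives on at least three low-density spots in duplicate reactions, putting only parasite Cts into the formula. Include a weak positive spot and a blank in every batch. The evidence is from one laboratory and the onset of loss is uncertain, so check locally before exceeding two hours.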